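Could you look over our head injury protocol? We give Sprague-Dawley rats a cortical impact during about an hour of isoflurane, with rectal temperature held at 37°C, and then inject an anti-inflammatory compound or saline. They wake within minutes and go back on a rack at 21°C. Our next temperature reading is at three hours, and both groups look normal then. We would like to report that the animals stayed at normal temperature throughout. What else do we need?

You need readings from the first hour. Rats can wake promptly from isoflurane while still losing heat and producing too little. Expect both groups, saline included, to drop perhaps 2–3°C, bottoming out around 45 minutes after waking and possibly recovering before your check. That estimate is borrowed from another strain without brain injury, so verify it with implanted loggers sampling every five minutes. Rest the cages half on a 37°C mat for about six hours, keep recording for a day, and make your claim only if the traces support it.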